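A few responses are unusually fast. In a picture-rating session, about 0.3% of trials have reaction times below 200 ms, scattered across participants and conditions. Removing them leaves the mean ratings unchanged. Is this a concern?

No, this is not a concern. A rate of 0.3%, spread across participants and conditions and with no effect on the means, is ordinary for a rating task. Responses under 200 ms are too quick to reflect a considered judgement of a picture, and are usually anticipations, accidental double presses or a key still held from the previous screen. If your clock starts at a rating scale shown after the picture, they may even be valid answers that people had already decided on.

I would handle them as follows:

- Follow your preregistered rule if you have one. Otherwise, exclude trials under 200 ms when timing starts at picture onset, and keep them if participants had already had time to view the picture.
- Apply the same rule to every condition, and drop only the affected trials. There is no reason to exclude any participants on this evidence.
- Keep the raw data intact and flag these trials in your analysis script, so that you can easily produce the results either way.

If you exclude them, one sentence in the methods is enough: "Trials with response times below 200 ms (0.3%) were excluded; including them did not change the mean ratings."

The task needs no changes, so you can go ahead with your analysis.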